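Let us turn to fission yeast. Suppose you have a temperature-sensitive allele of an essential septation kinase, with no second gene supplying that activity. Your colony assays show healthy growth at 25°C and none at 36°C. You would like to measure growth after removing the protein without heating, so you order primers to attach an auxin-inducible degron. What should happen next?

Ask whether that weakened protein can tolerate a tag. In budding yeast, one or three C-terminal miniAID repeats kill dbf2-2 dbf20Δ cells without any induction, so going shorter is no rescue. Introducing the dominant downstream bypass CDC14-TAB6-1 first keeps the three-repeat strain alive, while galactose plus auxin still stops proliferation.

Your kinase is untested. Find a known suppressor that leaves your readout informative, tag a diploid heterozygous for it, and dissect tetrads. If tagged mutant spores survive only with the suppressor, install it first and include it in every control.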